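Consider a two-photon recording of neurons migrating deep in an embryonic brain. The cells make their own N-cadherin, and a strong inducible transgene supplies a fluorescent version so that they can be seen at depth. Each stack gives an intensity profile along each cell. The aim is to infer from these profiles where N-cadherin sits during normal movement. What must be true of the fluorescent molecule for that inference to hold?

Brightness grows with added molecules, so those molecules must follow native cadherin without disturbing it. Each intact ectodomain adds adhesion, so delete EC2–EC4. Each remaining tail can still bind catenins, probably depriving native cadherin, so stopping there risks dominant-negative arrest. Therefore replace the tail with the fluorophore too, retaining its first few charged residues. What remains, including EC1, EC5 and the membrane anchor, can associate laterally with native cadherin and mark its position. Experimental support is narrow, so confirm association with full-length cadherin and normal migration in the brightest cells.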